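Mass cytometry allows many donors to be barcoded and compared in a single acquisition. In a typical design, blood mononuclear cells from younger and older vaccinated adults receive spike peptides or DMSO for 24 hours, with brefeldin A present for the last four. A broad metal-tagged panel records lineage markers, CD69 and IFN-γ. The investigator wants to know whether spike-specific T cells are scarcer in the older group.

Twenty hours of unhindered secretion lets IFN-γ from true responders activate mucosal-associated invariant T (MAIT), γδ and NK cells. Whatever the detector, these bystanders may dominate the IFN-γ+ events, and MAIT abundance itself changes with age. They express CD69 and respond only where peptide has provoked a response, so they survive both CD69 gating and DMSO correction.

From live CD3+ singlets, therefore, drop TCRγδ+ and Vα7.2+CD161-high events first. Only then separate CD4 from CD8, score IFN-γ and subtract the matching control. If the panel lacks those markers, shorten stimulation to roughly eight hours.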